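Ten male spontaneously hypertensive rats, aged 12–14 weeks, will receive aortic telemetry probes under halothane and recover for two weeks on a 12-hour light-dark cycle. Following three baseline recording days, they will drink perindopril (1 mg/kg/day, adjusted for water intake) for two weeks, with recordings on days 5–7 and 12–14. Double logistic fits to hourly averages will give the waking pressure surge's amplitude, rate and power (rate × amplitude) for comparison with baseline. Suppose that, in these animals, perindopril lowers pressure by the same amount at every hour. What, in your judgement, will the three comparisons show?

A double logistic fit describes the daily pressure cycle as a lower plateau, an upper plateau and two transitions, each with its own timing and steepness. In rats, the waking surge is the rise around lights-off. Its amplitude is the difference between the plateaus, its rate describes how quickly pressure moves between them, and its power is their product. None depends on the absolute pressure. Subtracting the same amount from every hourly average lowers both plateaus equally and preserves the transition. For example, a rise from 150 to 165 mmHg might become one from 125 to 140 mmHg over the same interval.

Since baseline always comes first, could ageing or continued surgical recovery alter the surge? Either would have to reshape the daily rhythm within about two weeks. Rhythms generally return within roughly a week of implantation, so two weeks of recovery is adequate. The rats will be 14–16 weeks old at baseline, past the steepest development of their hypertension, and any remaining drift should be small and mainly affect pressure level. The fixed order therefore does not change the prediction.

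Amplitude, rate and power should all be unchanged from baseline, within measurement and fitting error, on both days 5–7 and days 12–14. Perindopril will lower daytime, night-time and mean pressure, and the rats will have the same waking surge from a lower starting point.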